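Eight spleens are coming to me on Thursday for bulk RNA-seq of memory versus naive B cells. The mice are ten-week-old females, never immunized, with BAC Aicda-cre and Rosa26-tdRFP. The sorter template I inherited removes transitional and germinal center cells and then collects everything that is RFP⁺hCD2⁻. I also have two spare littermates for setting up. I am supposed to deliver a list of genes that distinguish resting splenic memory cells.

A quick run with that template could yield a "memory" transcriptome drawn mostly from naive cells. A little Aicda expression during development is enough to turn on RFP permanently without visible hCD2. Gating out transitional cells removes today's developing cells but keeps all their labeled predecessors that have matured. True memory differences would be diluted.

I will use the littermates to size the problem, since findings vary among labs and our colony may differ. In each, I will divide the labeled fraction of T2 cells by the labeled fraction of mature non-germinal-center cells. That approximates the developmental share, assuming that labeling holds steady over time and survival is equal. If the fractions are similar, development could explain nearly all the label. Cre-negative animals would tell me nothing about this.

On Thursday I will start with live singlets and take dump⁻CD19⁺B220⁺CD138⁻ events, dumping CD3 to remove labeled T cells. Next come CD93⁻CD43⁻, CD38⁺GL7⁻ and RFP⁺hCD2⁻ gates, in that order.

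The decisive gate sits below those. My switched memory sample must be IgM⁻IgD⁻, confirmed by IgG or IgA if the panel allows. Should we want unswitched memory too, I will remove marginal zone cells and sort IgM⁺ cells positive for CD73, CD80 or PD-L2 separately. My write-up will acknowledge that genuine memory without those markers was discarded.

Yields will be small, so I may have to combine spleens into fewer replicates. I will not loosen the gate. My fallback is to immunize a new cohort and sort with an antigen probe at least four weeks later.

Finally, I will sequence JH4 introns from sorted, unlabeled naive and germinal center cells. I will compare the proportion of sequences carrying mutations, because a high average can come from a small minority. Even that supports only enrichment, so I will not quote it as purity. A different age, reporter or driver will need its own background measurement.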